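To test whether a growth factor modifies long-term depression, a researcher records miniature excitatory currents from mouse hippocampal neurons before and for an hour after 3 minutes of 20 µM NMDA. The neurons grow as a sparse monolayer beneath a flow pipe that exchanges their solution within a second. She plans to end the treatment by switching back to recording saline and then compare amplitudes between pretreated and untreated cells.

**1. When is rinsing alone risky?**

In acute slices from young adult mice, some neurons stay depolarized, probably because the tissue retains NMDA. There, one immediately applies 100 µM APV for 5 minutes, in solution containing 1.3 mM magnesium and 1 mm ascorbate.

**2. Does that cause operate here?**

No. These exposed cells have no surrounding tissue to hold the drug, and the pipe removes it almost at once.

**3. How should she proceed?**

She should rinse as planned, monitor cell health as usual, and compare baseline-normalized amplitudes between groups alongside time-matched controls.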